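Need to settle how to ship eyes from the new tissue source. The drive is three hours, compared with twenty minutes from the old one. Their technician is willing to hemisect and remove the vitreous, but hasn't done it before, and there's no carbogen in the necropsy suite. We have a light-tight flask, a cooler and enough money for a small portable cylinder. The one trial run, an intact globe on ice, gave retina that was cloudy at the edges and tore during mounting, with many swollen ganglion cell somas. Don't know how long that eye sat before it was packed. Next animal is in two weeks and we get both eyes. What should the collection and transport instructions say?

I'd ship eyecups in carbogenated Ames' medium, dark and near room temperature, and buy the cylinder. Your trial suggests ischemic damage, although delay and chilling can't be separated.

The instructions should read: "Enucleate under terminal anesthesia if the protocol allows, otherwise within ten minutes of death. Under dim red light, immediately cut around the globe 3 to 4 mm behind the limbus and lift off the front and lens. Leave attached vitreous alone, since pulling detaches retina. Submerge the eyecup within five minutes and close the flask. Use no ice. Record the times of death, enucleation and immersion."

Supply at least 500 mL per eye, with 1.9 g/L sodium bicarbonate, gassed for 30 minutes to pH 7.4. Use the cooler as insulation. Bubble gently in transit, away from the tissue, with the flask vented, the cylinder secured and the car ventilated. If gas can't travel, use brim-full, sealed bottles of freshly gassed medium. On arrival, warm to 32°C and remove the vitreous yourself.

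Have the technician practice on pig eyes, and attend this collection if possible. If practice goes badly, have them just slit the globe at the pars plana and immerse it. Otherwise, send one eye each way in separate dark containers, and let clarity, soma swelling and dim flash responses settle the protocol.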